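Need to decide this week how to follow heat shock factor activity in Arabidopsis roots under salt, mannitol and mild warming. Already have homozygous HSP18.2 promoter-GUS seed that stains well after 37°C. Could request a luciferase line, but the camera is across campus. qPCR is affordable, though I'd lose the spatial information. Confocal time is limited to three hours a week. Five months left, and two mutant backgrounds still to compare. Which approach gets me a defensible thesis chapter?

I'd build the chapter on qPCR and use GUS in wild type for spatial information. Crossing either reporter into both mutants would consume most of your five months.

- Try 150 mM NaCl, 300 mM mannitol and 28°C, with mock transfers and a 37°C positive control.
- Pilot wild type at 0.5, 1, 3 and 6 hours, then compare genotypes at two times, using four replicate plates of pooled roots.
- Measure HSP18.2, HSP101 and HSFA2 as readouts of HSF activity, normalising to PP2AA3 and UBC21.
- Stain for GUS in parallel, overnight if necessary, since these stresses may induce HSP18.2 only weakly.

Luciferase is worth the walk only if kinetics become your main question, and you can skip the confocal. Start bulking mutant seed now if stocks are low.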